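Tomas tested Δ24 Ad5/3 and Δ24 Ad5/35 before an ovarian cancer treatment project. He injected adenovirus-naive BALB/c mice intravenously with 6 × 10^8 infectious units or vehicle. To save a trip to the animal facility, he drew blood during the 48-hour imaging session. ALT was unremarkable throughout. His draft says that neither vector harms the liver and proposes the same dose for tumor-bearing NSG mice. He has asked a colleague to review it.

The conclusion needs a second sampling time, because these vectors can injure the liver in two phases. The early enzyme rise tracks the killing of Kupffer cells, the liver's macrophages, probably by incoming capsids. It can be over by 48 hours. The late rise is associated with viral gene expression in the liver. Tomas has looked only for the latter, so he should repeat the work as follows.

1. Bleed every group, vehicle included, at about 12 hours and again between 48 and 72 hours. This change matters most. Treat imaging as a separate measurement, since a few-fold difference in signal need not reflect toxicity.
2. Write down physical particles as well as infectious units for each dose. One stock may deliver considerably more capsid.
3. Set humane endpoints before injecting. Look for lethargy, prostration and bluish extremities at 10–30 minutes, as these pass quickly, and continue observation through 72 hours.
4. Assay ALT and AST for hepatocyte injury, and LDH as a nonspecific indicator of Kupffer cell death. Early ALT can look alike for vectors that differ on the other two.
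5. Run a one-way ANOVA at each time. Use Dunnett's test for comparisons with vehicle, or Tukey's test to compare vectors.
6. See whether weights and clinical signs agree with the enzymes. If extra animals are available, count Kupffer cells by flow cytometry at 12 hours.

Even if the repeat shows only a passing early rise, he cannot carry that finding over to NSG mice. Some Δ24 vectors can cause life-threatening late injury in that strain. Results differ across laboratories, and whether strain or vector backbone is responsible remains untested. Support for the 12-hour time is also slim, and it may not be the peak. Before the tumor work, he should pilot his dose in NSG mice against vehicle at 6, 12, 24, 48 and 72 hours, and keep both an early and a late bleed afterward.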